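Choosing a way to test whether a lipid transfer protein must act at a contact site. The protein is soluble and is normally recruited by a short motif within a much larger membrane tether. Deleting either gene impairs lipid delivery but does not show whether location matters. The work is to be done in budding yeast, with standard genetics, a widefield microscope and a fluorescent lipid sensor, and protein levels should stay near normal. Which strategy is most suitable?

Use a relocation and rescue experiment: remove the normal recruitment, then ask whether returning the protein to the contact by an independent route restores delivery.

Mutate the tether's short motif at the endogenous locus, preserving the rest so that contacts still form. Tag the transfer protein with GFP at its own locus and confirm that it works in an otherwise wild-type strain. Then compare these conditions in the motif mutant:

- With no anchor, the protein should be cytosolic and delivery impaired.
- With a GFP nanobody on another protein at the same contact, delivery should recover.
- With the nanobody on an unrelated membrane, delivery should remain impaired if location matters.

Include wild type, the transfer protein deletion and a lipid-binding mutant, which should fail to rescue even at the contact. Check levels by blot, and quantify a red version of your sensor in three independent cultures.

Give the anchor a long flexible linker, because a short one can prevent the protein from reaching both membranes. If rescue fails, put the nanobody in place of the original motif to check that nanobody capture is compatible with activity.

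If strains adapt or you need kinetics, use rapamycin-induced FKBP and FRB recruitment in a tor1-1 fpr1 deletion background. Direct fusion to the tether is simpler, but ties the protein's abundance to the tether's.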